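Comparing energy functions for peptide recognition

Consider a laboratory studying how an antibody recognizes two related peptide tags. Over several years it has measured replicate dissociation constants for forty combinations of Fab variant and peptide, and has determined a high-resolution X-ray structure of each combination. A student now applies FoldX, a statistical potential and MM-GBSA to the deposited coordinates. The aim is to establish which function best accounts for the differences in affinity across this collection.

The interpretation of a scoring benchmark depends on the origin of its coordinates. When variants are modeled from a parent structure, the outcome reflects the model builder as well as the energy function. A useful function can then appear poor despite careful refinement and averaging, and it should be retested with another builder before rejection. In this collection every complex has its own experimental structure. No template-based builder stands between the molecule and the score, and the functions can be compared directly.

First, prepare the structures consistently. Apply the same rules for waters, alternate conformations and protonation throughout, and give each function its customary preparation, such as side-chain repair for FoldX. Reserve some variants for a final check.

Second, calculate each binding score and convert each measurement to ΔG = RT ln Kd, expressing Kd in moles per liter. At 298 K, RT is 0.592 kcal/mol.

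Third, plot score against ΔG and obtain the Pearson correlation for each peptide. Combine the two groups only after inspecting them, because a function may shift all values for one peptide and so distort the overall trend.

Fourth, estimate the best agreement the assay permits. Make two copies of the ΔG values, perturb each independently with Gaussian noise matching the experimental error, and correlate them. The mean over many repetitions provides a realistic reference.

Fifth, bootstrap over variants, recalculating the differences between functions in every resample. With forty complexes, small differences will usually remain unresolved. Confirm the preferred function on the reserved variants.

A function that performs clearly worse may reasonably be set aside for this collection. The conclusion applies to experimental structures of these complexes. Should the laboratory later wish to rank variants that exist only as models, that use would require its own benchmark.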